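Dear student,

Tiny fibrin clots injected into a rat's carotid artery can block brain vessels within an hour and be gone the next day, by a route still undetermined. Anyone examining only the later brain might think that nothing had arrived. Any passing effect can hide this way, which brings me to your plan.

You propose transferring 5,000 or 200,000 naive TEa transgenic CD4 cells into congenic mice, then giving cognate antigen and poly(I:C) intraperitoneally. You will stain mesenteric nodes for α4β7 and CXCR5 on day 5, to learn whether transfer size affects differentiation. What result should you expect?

Your nodes, like the next-day brain, will have had time to lose an earlier difference. I suspect that the groups will match, tempting you to declare dose irrelevant.

My grounds come from OT-II cells responding to ovalbumin. There, 50,000–200,000 cells yield a larger α4β7+ share than 5,000 on day 3, though you would expect competition to lower it. By day 5 the shares are alike, and neither CXCR5+ frequency nor relative egress detectably depends on dose. The cause is unknown, and your receptor may behave differently.

So immunize recipients of 5,000, 50,000 and 200,000 cells identically, and collect nodes on both days. If TEa follows OT-II, the larger transfers should lead in α4β7 at the first harvest only.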